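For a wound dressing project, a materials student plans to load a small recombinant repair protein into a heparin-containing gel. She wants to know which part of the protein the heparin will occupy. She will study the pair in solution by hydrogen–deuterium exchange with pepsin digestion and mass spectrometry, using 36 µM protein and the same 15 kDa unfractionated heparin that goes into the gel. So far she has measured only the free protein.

One long heparin chain can bind several proteins at once, so reduced exchange need not mark the contact site.

**1. Why might saturating her protein fail?**

Promiscuous contacts and possible aggregation can slow exchange across the molecule and cost her many peptides, even at 1:1. Calculating occupancy warns of neither problem.

**2. What should she run instead?**

She should titrate, beginning with a fivefold molar excess of protein over chains. The heparin required, in mg/mL, is protein (µM) × chain mass (kDa) / (1000 × ratio), which comes to 0.108. She should include 2:1 (0.27 mg/mL) and a heparin-free control, establish binding in the labeling buffer, and sample within 30 seconds, before partial protection fades.

**3. How will she recognize a usable condition?**

It is the lowest heparin level with reproducible local protection, interpretable envelopes and good coverage. Uniform protection calls for less heparin, and no effect calls for slightly more. Because the evidence is sparse and laboratories disagree, she must check the ratio in deuterated replicates and confirm the site by mutation.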